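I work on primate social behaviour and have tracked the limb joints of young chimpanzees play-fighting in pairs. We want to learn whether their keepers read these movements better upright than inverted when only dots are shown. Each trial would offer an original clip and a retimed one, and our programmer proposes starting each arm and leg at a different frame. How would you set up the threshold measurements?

In human point-light displays, the upright advantage depends on timing among the joints of a limb. Disturb that timing and thresholds roughly double with inversion. Merely start intact limbs at different frames and thresholds barely change, possibly because the figure still looks like a body. Your programmer's version could thus hide a real ability.

Reduce every animal to three randomly picked limbs of three joints, omitting the head. Take the retimed clip from an independent stretch of duration S, around 1.5 seconds. Choose offsets a, b and c uniformly from a zero-centred range of width kS. One arm's shoulder, elbow and wrist might receive b, a and c, and each remaining limb receives its own random ordering of those values. Keep half the dots visible, with unsynchronized lifetimes near 120 milliseconds.

Adjust k in separate upright and inverted staircases, turning both clips over together. Divide each keeper's inverted 75 percent threshold by the upright one.

The pattern is not established for chimpanzee movement, so also pilot a version assigning a, b and c to whole limbs. Inverted thresholds should agree across versions. If they differ, look for low-level cues or unequal scrambling.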